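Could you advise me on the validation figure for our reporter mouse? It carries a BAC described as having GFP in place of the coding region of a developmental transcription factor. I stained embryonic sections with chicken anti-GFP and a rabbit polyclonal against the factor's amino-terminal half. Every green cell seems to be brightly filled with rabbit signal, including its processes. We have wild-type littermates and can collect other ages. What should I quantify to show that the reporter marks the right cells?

The filled processes matter most, because your factor should be nuclear. The BAC may retain its first few dozen codons in frame with GFP. If your antibody binds that fragment, overlap will approach 100% even where the reporter is ectopic. Settle this before counting.

1. Stain transgenic and wild-type sections together and compare single confocal planes. Cytoplasmic signal that copies GFP only in transgenics suggests reporter detection. Image at higher gain too, because overlooking dim native nuclei exaggerates how many cells the reporter captures.

2. Amplify genomic DNA with one primer in the 5′ untranslated region and one in GFP. Sequence the product, translate it, and compare any native residues with the immunogen. The written description cannot substitute for this.

3. If there is a fusion, express it in cells lacking the factor and apply the rabbit antibody. Staining that follows the fusion shows recognition. Include plain GFP and a sample without anti-GFP to control for bleed-through and secondary cross-reactivity.

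4. If it is recognized, remove the overlap from your evidence. Pick an independent cell-type marker, M. Stain wild types for M and the factor, and age-matched transgenics for M and GFP.

5. Taking X as the factor or GFP, calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+). Compare both between genotypes, including an age when the native pattern shifts. A faithful reporter should shift with it.

Agreement would support the line at the population level. To claim agreement cell by cell, use an antibody against a region outside the fusion, or an in situ probe for RNA absent from the transgene transcript. Should the reporter prove free of the antibody's epitopes, and the staining match wild type after all, you can simply count double-positive cells.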